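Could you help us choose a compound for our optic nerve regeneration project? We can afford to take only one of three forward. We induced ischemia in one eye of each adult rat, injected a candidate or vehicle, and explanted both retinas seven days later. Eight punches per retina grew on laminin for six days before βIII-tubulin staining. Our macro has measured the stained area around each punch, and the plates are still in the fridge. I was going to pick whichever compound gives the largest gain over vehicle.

Separate axons from glia before you rank anything. Ischemic explants release more Müller cells and astrocytes, some of which make βIII-tubulin. Your macro includes them, so a compound that encourages glial spreading could win without helping axons at all.

1. Add GFAP and nuclear stains to the stored plates. Photograph the entire perimeter of punches of matching size.
2. Accept a fiber as an axon only if it is thin, unbroken, tubulin-positive, and GFAP-negative. This matters most. Star-shaped glia with tubulin around the nucleus are easy to spot, but long glial processes anchored in the punch often show no nucleus.
3. Inspect overlaps in confocal sections. Axons often travel along glia, so subtracting the GFAP channel would penalize the groups with the most migration.
4. Have someone unaware of treatment count axons crossing a contour 200 µm outside the punch, checking GFAP at every crossing.
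5. Score migration separately by dividing outlying GFAP-positive area by punch area. Tally double-positive cells as well.
6. Average roughly five to eight attached punches per retina, since they vary widely. Take the difference between each rat's eyes, then compare those differences for each compound against vehicle. Use this for your ranking.

To see how far the macro can be trusted, divide its signal into axonal, glial, and uncertain portions. Check whether the leading compound keeps its axonal advantage with and without the uncertain portion, and whether the counts agree. The glial share of the area is not well established, so you must estimate it from your own images.

If restaining fails, make a provisional ranking from clearly traceable fibers, and describe any area gain as reflecting axons, glia, or both. A compound may well promote real growth in these cultures, but your next project will still have to establish regeneration in the animal.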